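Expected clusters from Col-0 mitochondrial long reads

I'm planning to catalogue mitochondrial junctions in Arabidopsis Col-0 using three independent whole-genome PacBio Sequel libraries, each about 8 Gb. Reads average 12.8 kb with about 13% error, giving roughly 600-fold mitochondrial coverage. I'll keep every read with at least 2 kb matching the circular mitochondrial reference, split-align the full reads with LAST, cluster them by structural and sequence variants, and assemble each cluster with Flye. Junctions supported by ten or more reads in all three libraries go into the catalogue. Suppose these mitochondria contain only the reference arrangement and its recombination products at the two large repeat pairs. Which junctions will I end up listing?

I'll start with where the reads come from. A mitochondrial genome of about 367 kb at 600-fold accounts for only 0.22 Gb of each 8 Gb library. Allowing for plastid DNA, the rest covers the 135 Mb nuclear genome roughly 40 to 55 times. That matters because Col-0 carries a mitochondrial insertion of over 600 kb near the centromere of chromosome 2, with duplicated and rearranged segments about 99.9% identical to the organelle's DNA.

Would my filter exclude it? Reads from inside the insertion match mitochondria along their whole length, and reads crossing its edges need only 2 kb of match. A 12.8 kb read carries roughly ten true differences against about 1,700 errors. Variant clustering might separate some of these reads, but would not label them nuclear.

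Each junction in the insertion should therefore have roughly 30 to 45 usable reads, and more if duplicated. That comfortably exceeds ten and will recur in every library. Beside 600-fold coverage, it will resemble a mitochondrial form present at 5 to 10%. Random library chimeras, by comparison, should almost never hit one breakpoint ten times in all three libraries.

Could I miss the real recombinants? The large repeats are about 4 and 6.5 kb, so a hundred or more reads should span each common configuration with flanking sequence on both sides. Read length is sufficient.

I'll therefore list the reference and recombinant connections at both repeat pairs, plus the insertion's internal rearrangements and its two nuclear boundaries, which may appear as clipped ends. The catalogue would falsely suggest extra, rare mitochondrial forms. I should map competitively against the mitochondrial reference and a nuclear assembly containing the complete insertion, which TAIR10 lacks, then check junctions near nuclear depth for linked insertion-specific variants. Any that remain ambiguous can be tested for depletion in DNA from purified mitochondria.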